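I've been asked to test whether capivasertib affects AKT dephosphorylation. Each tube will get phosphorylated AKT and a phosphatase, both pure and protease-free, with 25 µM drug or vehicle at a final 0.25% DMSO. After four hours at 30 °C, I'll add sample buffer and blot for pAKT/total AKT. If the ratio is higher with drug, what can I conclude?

Most people would ask whether solvent inhibits the phosphatase, but every tube has the same DMSO.

I am dividing by the drug's target, though, and a dwindling denominator would imitate protection. In cells, long capivasertib exposure can lower total AKT, so I'd need a separate loading control and downstream evidence of inhibition. But that requires a system that makes or destroys protein. My tubes do neither, and the whole reaction goes into sample buffer.

A reproducibly higher ratio would therefore mean that AKT retains more phosphate when the drug is present in this reaction. Total AKT is the right reference, and I'll normalise to it as planned.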